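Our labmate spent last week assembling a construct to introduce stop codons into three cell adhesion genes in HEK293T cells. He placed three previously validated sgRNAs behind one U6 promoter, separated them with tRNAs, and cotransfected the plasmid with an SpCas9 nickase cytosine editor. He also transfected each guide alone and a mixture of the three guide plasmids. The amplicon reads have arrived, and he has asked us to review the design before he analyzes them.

Check which Cas protein the editor uses before judging the linkers. With enhanced, RuvC-dead Cas12j-8 in HEK293T cells, tRNAs can be surplus, because plain three-spacer arrays support editing despite the loss of processing in vitro. For that editor we would suggest starting bare.

His editor uses SpCas9. Its sgRNAs are not organized as a Cas12-style repeat array, and Cas9 does not cut a chain of them apart. Efficient expression from one transcript normally calls for a release mechanism. His tRNAs supply one, since cellular RNase P and RNase Z cleave at their ends. The design is sound, and the tRNAs should stay.

He can proceed with the ordinary analysis. After confirming that editor and total guide DNA were matched, he should calculate the C-to-T fraction at each intended base and divide the array value by each control value. Agreement with the mixture within replicate variation supports adopting the construct. If array and mixture both sit below the individual guides, he should look at guide dose or competition for the editor.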